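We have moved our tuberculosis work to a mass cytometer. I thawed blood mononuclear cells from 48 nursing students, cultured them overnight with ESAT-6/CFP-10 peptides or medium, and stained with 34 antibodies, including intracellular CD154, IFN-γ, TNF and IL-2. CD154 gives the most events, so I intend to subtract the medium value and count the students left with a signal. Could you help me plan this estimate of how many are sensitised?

After overnight culture, CD154 can have high non-specific background, whichever instrument reads it. Subtraction leaves noise and stimulation-induced non-specific activation, so you could greatly overcount.

Instead, count CD4 cells making IFN-γ, TNF or IL-2. Compare each student's paired counts using the Bayesian mixture model MIMOSA. Require both a false discovery rate of at most 0.01 and a frequency at least three times background. Report CD154-only cells separately, as of unconfirmed specificity.

Evidence is thin and laboratories disagree, so check which readout separates local donors with positive and negative interferon-gamma release assays.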